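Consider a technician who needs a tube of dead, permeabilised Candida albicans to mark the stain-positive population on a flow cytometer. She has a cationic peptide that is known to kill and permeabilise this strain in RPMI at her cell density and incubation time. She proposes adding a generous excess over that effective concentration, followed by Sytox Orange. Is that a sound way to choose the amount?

Start from how the signal arises. As peptide concentration rises, more membranes fail and more cells admit dye, until essentially all are stained. A sublethal experiment must stop early on this curve. That calls for titrating each peptide in medium, because relatives need not share a correction from buffer and a routine increase can overshoot.

This tube, however, belongs on the plateau, and the peptide is already known to reach it under her conditions. Any dose past that point gives the dead cells she wants. She should add the excess and stain as planned.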